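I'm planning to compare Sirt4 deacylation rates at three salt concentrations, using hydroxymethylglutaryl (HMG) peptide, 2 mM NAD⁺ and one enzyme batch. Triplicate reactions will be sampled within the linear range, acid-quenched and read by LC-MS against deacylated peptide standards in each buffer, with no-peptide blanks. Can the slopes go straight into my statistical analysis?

Best answer: Variation between enzyme preparations would be the common objection, but you are using only one.

Slopes can overstate a reaction when a second process adds to the signal and is absent from the blank. Your pairing brings that to mind, because HMG peptide stimulates Sirt4 to hydrolyse NAD⁺ without deacylation. Nicotinamide release then exaggerates product roughly 2.5-fold, although it tracks acetyl removal well.

That error requires a readout of nicotinamide or NAD⁺, though. You are quantifying the deacylated peptide itself, which NAD⁺ hydrolysis cannot produce, so no correction applies.

Go ahead. Fit one slope per reaction, divide by enzyme concentration, and compare the salt conditions using the three independent rates for each.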